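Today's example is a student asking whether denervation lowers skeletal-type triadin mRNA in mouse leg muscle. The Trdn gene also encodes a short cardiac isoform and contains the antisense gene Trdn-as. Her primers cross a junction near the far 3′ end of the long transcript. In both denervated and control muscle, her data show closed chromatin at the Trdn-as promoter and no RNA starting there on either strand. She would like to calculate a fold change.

Can she use those primers? Ask what else could carry that junction. In mouse heart, the Trdn-as promoter also drives a sense RNA, which splices its own first exon onto the remaining triadin exons. Distal primers count that RNA as long mRNA, so a cardiac experiment needs a forward primer upstream of the internal promoter.

Her muscles, however, keep that promoter silent under both conditions. It contributes no competing template, and her distal primers are suitable.

She therefore proceeds in the ordinary way. She checks efficiency with a dilution series, includes controls without reverse transcriptase, and chooses reference genes that stay steady after denervation. For each muscle, she subtracts the reference Cq from the triadin Cq. She then subtracts the mean of those differences in the control group to obtain ΔΔCq. If both assays roughly double their product each cycle, her fold change is 2^(−ΔΔCq), and she can report it as the change in skeletal-type transcripts carrying that junction.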